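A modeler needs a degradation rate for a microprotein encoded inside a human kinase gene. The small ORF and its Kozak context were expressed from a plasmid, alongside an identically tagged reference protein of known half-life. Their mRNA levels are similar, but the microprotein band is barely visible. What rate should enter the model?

Most people would first infer rapid decay from the faint band. However, with mRNA abundance M, ribosome loading rate k, fraction f initiating at this start, and decay constant d, steady state requires kfM = dP. Protein abundance P therefore gives d only if kf is known.

Removing native upstream sequence can lower f through skipping, despite eliminating competing AUGs. Restore the whole leader, with and without those AUGs, compare P/M, and measure decay directly by pulse-chase. Evidence is limited, so check using plasmids: the benefit can shrink with mRNA delivery and reverse in extracts.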